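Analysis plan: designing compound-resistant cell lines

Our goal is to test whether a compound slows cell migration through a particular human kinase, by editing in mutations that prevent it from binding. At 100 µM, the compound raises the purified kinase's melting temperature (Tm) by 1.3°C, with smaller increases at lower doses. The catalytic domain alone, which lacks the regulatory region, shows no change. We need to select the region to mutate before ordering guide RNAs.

A quick reading would place the site in the regulatory region and could commit months of editing to a pocket that does not exist. That region may simply offer hydrophobic surface, where even a detergent can bind and add a degree or two. Such binding can be both reproducible and dose dependent. Guide design will therefore wait for these steps, of which the third and fourth matter most.

1. We will prepare both constructs at 7.5 µM in identical buffer and DMSO. Each will receive vehicle, 100 µM compound, a known ATP-site ligand, or 100 µM CHAPS, far below this detergent's critical micelle concentration.

2. We will also add compound on top of saturating known ligand. A further shift suggests contact outside the ATP pocket, without showing specificity.

3. We will calculate ΔTm = Tm(with additive) − Tm(matched reference), with uncertainty from replicates. If compound and CHAPS behave alike across constructs, the melts cannot establish a site. Evidence for this comparison is narrow and findings elsewhere are mixed. Detergents destabilize some proteins and stabilize others, so we must measure the direction and size for this kinase.

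4. We will run surface plasmon resonance on twofold dilutions from 200 µM, solubility permitting, with the known ligand as a positive control. Responses at concentration C will be fitted to R = Rmax × C/(Kd + C). For one site, Rmax should not exceed the immobilized response times the compound-to-protein molecular weight ratio. An excessive Rmax without a plateau indicates nonspecific or very weak binding.

5. We will assess stoichiometry by isothermal titration calorimetry, subtracting dilution heats. Featureless heats leave weak binding possible, since a sigmoidal curve needs protein well above Kd.

6. We will mutate the regulatory region only if binding saturates with plausible stoichiometry and depends on that region. A detergent-like, nonsaturating result will be reported as a domain-dependent interaction without evidence of a specific site over the tested range. It would not rule out inhibition.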